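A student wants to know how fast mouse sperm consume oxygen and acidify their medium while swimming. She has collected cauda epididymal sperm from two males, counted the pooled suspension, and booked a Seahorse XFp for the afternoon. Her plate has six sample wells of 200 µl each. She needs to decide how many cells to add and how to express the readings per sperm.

Most people would load one million sperm, as for attached cells. However, each reading comes from a temporary 2 µl chamber, so evenly dispersed swimmers contribute only 2/200 of their number, or 10,000. Enclosing 80,000 therefore takes 8 × 10⁶ per uncoated well. Despite this crowding, mixing restores oxygen between readings and both rates hold steady, making attachment unnecessary. Confirm that rebound in the raw trace.

Since only enclosed sperm generate the signal, mix and count each well afterward, then calculate rate per sperm = measured rate / (sperm per µl × 2 µl).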